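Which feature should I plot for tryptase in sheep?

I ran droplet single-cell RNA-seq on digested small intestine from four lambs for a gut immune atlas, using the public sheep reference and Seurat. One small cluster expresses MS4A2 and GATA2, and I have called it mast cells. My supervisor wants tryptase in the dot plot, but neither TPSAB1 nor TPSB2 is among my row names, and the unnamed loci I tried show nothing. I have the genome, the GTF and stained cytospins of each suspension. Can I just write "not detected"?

Best answer: A count matrix is made by assigning reads to gene models and copying each model's name from the annotation. In livestock those names are mostly assigned automatically, and a gene can receive the valid symbol of an unrelated one. Its counts are then intact, but searching human symbols and unnamed loci will miss them. Product descriptions may be wrong too. In horse EquCab3.0, for example, tryptase appears to be labelled RET. I don't know whether your sheep reference has a similar error, so check before writing "not detected".

1. Confirm the cluster without tryptase, adding FCER1A, LTC4S and HPGDS to your two markers.
2. Run `FindMarkers(obj, ident.1 = "Mast", only.pos = TRUE)` with your cluster name, and sort by fold change. Pick out leading names that make little sense in a mast cell, however official they look.
3. Extract each candidate's protein from the reference you counted against, or translate its coding sequence, and align it with human tryptases. This is the deciding step. Look for about 275 residues, high homology, and the conserved catalytic histidine, aspartate and serine. Related proteases share that triad, so the overall match matters too.
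4. Pass the matching gene's existing symbol to `FeaturePlot` and `VlnPlot`. Its expression should coincide with MS4A2 and FCER1A.
5. Label it "tryptase (annotated as X)", with that symbol in place of X, and fix the mapping before any orthologue conversion or pathway analysis.

A match is strong but indirect evidence, and it may not tell you which tryptase gene you have. If nothing matches, leave the names alone and report that you could not identify tryptase with this annotation.

Finally, count mast cells on your cytospins before calling them rare, because a small cluster can reflect poor recovery.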